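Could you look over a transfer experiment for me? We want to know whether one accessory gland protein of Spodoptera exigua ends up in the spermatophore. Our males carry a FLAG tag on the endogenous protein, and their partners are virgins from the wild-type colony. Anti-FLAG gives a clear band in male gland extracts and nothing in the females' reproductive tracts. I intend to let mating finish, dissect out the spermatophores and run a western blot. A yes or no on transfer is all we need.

Your plan suits the question, so go ahead with full matings and dissection.

Collecting from the female becomes a problem when you must decide which sex made a protein, as in an untargeted catalogue, or which sex supplied the enzyme that cut it. For those purposes, you can separate an S. exigua pair after five minutes and let the male complete his spermatophore outside her. Here, only the male carries the tag, and female tissue gives no signal. Any specific FLAG band came from him, however much of her material is in the tube. An ordinary mating also shows directly that the protein reaches her.

1. Set up single pairs of virgins in the dark phase, and check them often enough to see when they part.
2. Dissect each female immediately afterwards in cold saline. Open the bursa copulatrix and lift out the spermatophore without puncturing it.
3. Rinse it briefly, snap-freeze it, and homogenise it in buffer containing protease inhibitors.
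4. Run spermatophores from several independent matings in separate lanes.
5. Include glands from tagged virgin males as a positive control. Use virgin female tracts and spermatophores from untagged males as negative controls.
6. Confirm loading with a total protein stain, then probe with anti-FLAG.

Speed after mating deserves the most care. Seminal proteins can be cut and lost within hours, so leaving pairs overnight could give you a false negative. Choose a gel that retains small fragments, too.

A band that appears with tagged fathers and is missing from both negative controls demonstrates transfer. A smaller band than the gland form still counts, although it does not tell you whose protease acted. If the lanes are blank, try an antibody to another part of the protein before concluding that it stays behind, because processing could have removed the tag.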